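When does a negative result say nothing about its target? A dissolved radical that should amplify magnetic resonance signals from fungal walls can do nothing when stirred with intact mycelium. It works after grinding, probably because it can then get close to the densely packed polymers.

An antibiotic may likewise spare biofilm in intact implanted tubing, yet reduce it on tubing split lengthwise, probably because tissue plugs the intact tubes. Both negatives seem to reflect an agent that never arrived.

**Exercise.**

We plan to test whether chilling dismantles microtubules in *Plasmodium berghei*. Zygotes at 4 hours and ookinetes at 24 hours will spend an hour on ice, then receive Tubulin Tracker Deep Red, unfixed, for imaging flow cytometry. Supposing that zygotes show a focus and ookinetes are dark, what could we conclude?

**Solution.** The readout requires entry into unlike cells, and the less penetrable one will appear depleted. Read dye for radical or drug, and ookinete for mycelium or tube. Even unchilled, intact ookinetes can exclude this dye while zygotes admit it, so calling their array cold-sensitive would be unjustified.

Since exclusion isn't reported everywhere, test unchilled ookinetes with and without gentle chemical opening. Use 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and stain at 1:2000 for 45 minutes at room temperature. A barrier should show itself as peripheral staining confined to the treated sample. Only some cells will label, so report that fraction, and confirm any loss by immunofluorescence of cells fixed while cold.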